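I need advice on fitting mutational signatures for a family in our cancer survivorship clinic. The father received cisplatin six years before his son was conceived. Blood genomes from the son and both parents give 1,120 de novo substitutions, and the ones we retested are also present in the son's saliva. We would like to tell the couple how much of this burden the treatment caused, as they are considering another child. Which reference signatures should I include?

Before fitting anything, check where those substitutions lie. A deletion in a dominant parental blood clone can hide transmitted alleles, so you could be fitting signatures to ordinary inherited variation, which saliva would also contain. If the calls crowd into one region, compare each parent's heterozygosity there with other samples, and look for rare supporting reads in whichever parent has lost it. Then exclude that region. An age-appropriate remainder gives no evidence of a treatment effect. Only an excess spread throughout the genome warrants fitting a platinum signature.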